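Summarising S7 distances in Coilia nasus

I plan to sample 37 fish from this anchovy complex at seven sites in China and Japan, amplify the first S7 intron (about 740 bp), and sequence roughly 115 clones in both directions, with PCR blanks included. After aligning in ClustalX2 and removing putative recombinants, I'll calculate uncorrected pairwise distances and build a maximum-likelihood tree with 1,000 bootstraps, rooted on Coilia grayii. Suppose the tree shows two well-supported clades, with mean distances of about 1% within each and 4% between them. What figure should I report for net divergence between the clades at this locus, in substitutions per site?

I start with what net divergence subtracts: the average within-clade distance from the mean between-clade distance. Here that is 0.04 − (0.01 + 0.01)/2 = 0.03. Across 740 bp, sequences differ at about 30 sites between clades and seven within them, leaving roughly 22 net differences.

Could repeated substitutions hide enough change to matter? A Jukes–Cantor correction raises 0.040 to about 0.0411 and 0.010 to about 0.0101, giving 0.031 net. Moderate rate variation would add a little more. That shift is well below the uncertainty from having only a couple of dozen differences, roughly 0.006, so saturation does not concern me.

Cloning also preserves polymerase errors. With ordinary Taq, I would roughly expect up to one or two per clone, which could account for an appreciable share of the within-clade distance. However, those errors add almost equally to within-clade and between-clade comparisons, so they largely cancel in the subtraction. They would need to be strongly clade-specific to change the result, and I see no reason for that.

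I also wonder whether the clades are allelic lineages or duplicated copies. About three clones per fish gives little power to settle that, although I would check whether individuals contribute to both clades or carry more than two credible sequences. This would matter greatly for claiming separate species or dating a population split, but it does not alter the distance between the two sequence groups.

I would report a net divergence of about 0.03 substitutions per site (3%), stating that it is based on uncorrected p-distances, alongside the between-clade mean of 0.04 and within-clade means of 0.01. I would describe it as divergence between S7 intron sequence clades and take its standard error from bootstrapping alignment sites.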